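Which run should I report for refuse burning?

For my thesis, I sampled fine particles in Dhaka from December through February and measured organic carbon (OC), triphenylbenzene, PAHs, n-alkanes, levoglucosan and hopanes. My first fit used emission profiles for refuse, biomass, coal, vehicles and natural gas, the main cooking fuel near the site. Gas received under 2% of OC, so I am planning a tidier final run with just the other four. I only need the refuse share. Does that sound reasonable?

PAHs are shared among combustion sources, and the amount emitted per unit of OC varies enormously. A source with hardly any carbon can therefore account for much of a fitted PAH. Gas is such a source, so report the run that retains it.

You can see its importance by multiplying gas OC by the profile's benzo[ghi]perylene-to-OC ratio and dividing by measured benzo[ghi]perylene. Repeat for the other fitted compounds. Dropping a locally used fuel is reasonable only if all those shares are small.

Otherwise, sources poorer in PAHs must fill the gap with much more carbon. Refuse could increase by something like half, because the solver will trade some triphenylbenzene mismatch for better PAH agreement. Meanwhile, R² and χ² may look much the same and unassigned OC may fall, making the tidier model misleadingly attractive.

Treat the four-source version as a sensitivity test, since the size of this shift has not been widely established. Hold other settings fixed, compare all contributions and check for excess predicted triphenylbenzene. Also try a more smoldering refuse profile when building your reported range.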